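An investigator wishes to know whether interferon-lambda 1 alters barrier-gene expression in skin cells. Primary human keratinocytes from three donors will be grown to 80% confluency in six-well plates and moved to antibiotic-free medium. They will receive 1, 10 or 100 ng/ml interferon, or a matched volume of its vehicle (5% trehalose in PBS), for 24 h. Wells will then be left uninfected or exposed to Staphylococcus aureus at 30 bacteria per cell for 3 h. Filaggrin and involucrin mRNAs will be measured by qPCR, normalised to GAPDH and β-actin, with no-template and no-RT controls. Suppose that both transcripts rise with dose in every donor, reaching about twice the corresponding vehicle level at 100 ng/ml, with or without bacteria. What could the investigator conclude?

If this result were misleading despite clean controls, the likeliest hidden step would be the 24 h pretreatment. Keratinocytes increase filaggrin and involucrin expression as they become crowded, and neither reference genes nor PCR controls would reveal a density difference. Treated wells would, however, need to become appreciably denser than vehicle wells. All start at 80% confluency, with only a day and little room to diverge. Interferons also tend to slow proliferation, which would leave treated wells less crowded and work against the observed rise. Density is therefore an unlikely explanation, and photographs at harvest would document it. Any differentiation induced by interferon itself would be a real effect of treatment.

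The vehicle is another candidate, since trehalose at high concentrations can affect keratinocyte differentiation and its amount might rise with dose. Here it is diluted into medium, and each treatment is compared with a matched volume, so its contribution is accounted for.

A false doubling could also arise if both reference transcripts halved. That is unlikely for GAPDH and β-actin together under this mild treatment, and it would show in their raw Ct values at equal RNA input. The same rise in uninfected wells excludes bacterial damage as its source.

The investigator can conclude that interferon-lambda 1 raises filaggrin and involucrin mRNA dose-dependently in these donors' keratinocytes, reaching about twofold at 100 ng/ml, with or without S. aureus. Whether this reflects direct gene regulation or broader differentiation, and whether it improves barrier function, remain separate questions.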